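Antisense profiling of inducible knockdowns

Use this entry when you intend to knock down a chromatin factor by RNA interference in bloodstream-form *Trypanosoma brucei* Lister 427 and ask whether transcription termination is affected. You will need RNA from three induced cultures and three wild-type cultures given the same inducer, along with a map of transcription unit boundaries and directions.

1. Make a stranded poly(A)-selected library and a stranded rRNA-depleted library from every DNase-treated sample. In our strain and stage, only the first shows termination-site antisense peaks when DNA base J is lost. Only the second shows the roughly doubled antisense across units when histone variant H4v is lost. Your knockdown could resemble either, both or neither.
2. Include J-null and H4v-null RNA when available, to confirm that each preparation detects its pattern.
3. Count strands separately in 5 kb windows with 1 kb steps. Define antisense from the map, because units run in both directions.
4. Convert to reads per million mapped reads to correct for depth.
5. Divide knockdown by wild type within each library type, because the wild-type antisense baseline is one to two orders of magnitude higher after depletion.
6. Plot ratios against boundaries and score peaks separately from broad rises, since averaging over a unit dilutes peaks.
7. Record two flat profiles as "no detectable antisense change". For a rise in either, measure nascent RNA before calling it readthrough.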